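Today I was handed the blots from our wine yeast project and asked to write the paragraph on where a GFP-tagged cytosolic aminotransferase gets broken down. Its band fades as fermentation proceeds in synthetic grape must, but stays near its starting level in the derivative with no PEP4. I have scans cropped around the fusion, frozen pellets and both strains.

My instinct is to write "in the vacuole," but these scans only tell me how much protein remains. Without Pep4, the cells recycle amino acids poorly, which could shift TORC1 activity and remove the cue for degradation somewhere else. That is only a hypothesis, but it would give me identical blots.

Above all, then, I need to see where the saved protein sits. I'll sample fresh replicate fermentations, stain with CMAC, and measure each cell's vacuole and cytoplasm separately.

I also need uncropped blots. If the parent delivers the fusion, its vacuoles should glow and leftover GFP should run near 27 kDa. Free GFP divided by the sum of free GFP and intact fusion should climb during fermentation and stay low without Pep4. An endocytosed GFP-tagged transporter will show whether I can detect this.

From the pellets, I'll compare phosphatase-treated and untreated extracts, since reduced phosphorylation in the deletion would point upstream.

If I find vacuolar buildup and Pep4-dependent cleavage, my instinct stands. If the protein is cytoplasmic, I'll write, "Loss requires Pep4, possibly indirectly, and its site remains undetermined."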